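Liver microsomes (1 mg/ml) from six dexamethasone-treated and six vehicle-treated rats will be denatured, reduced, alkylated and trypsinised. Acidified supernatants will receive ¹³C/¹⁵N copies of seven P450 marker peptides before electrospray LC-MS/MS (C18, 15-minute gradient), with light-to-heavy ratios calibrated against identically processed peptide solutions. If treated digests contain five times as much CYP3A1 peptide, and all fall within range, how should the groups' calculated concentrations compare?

I'll start with what accompanies the peptide into the instrument. Microsomes bring phospholipids, and processing adds salts, reagents and acid, all of which can suppress electrospray on a short gradient. Dexamethasone could make that background differ between groups. However, a ¹³C/¹⁵N peptide coelutes with its light partner and is suppressed by the same proportion. With every sample in range, that should cost some signal without appreciably changing the ratio.

Next I wonder about the tubes and the acid precipitate, since both can retain peptide before the heavy standard arrives. Clean calibrator solutions may lose more to plastic than protein-rich digests do, while digests may lose some in the pellet. A constant fractional loss would shift both groups' absolute values together. To distort the comparison, recovery would have to differ substantially between groups, and I see little reason for that with the same peptide, protein loading and handling.

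Finally, trypsin may release the marker incompletely from a membrane protein, which neither free peptide calibrators nor a late standard can correct. That matters if I equate peptide with total enzyme content, but the fivefold difference here is already specified in the digests, so digestion efficiency can't erase it.

I expect the calculated CYP3A1 concentration to be about five times higher in the treated group. The same heavy spike gives five times the light-to-heavy ratio, and the calibration converts that proportionally, whether I report it per millilitre or per milligram of microsomal protein.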